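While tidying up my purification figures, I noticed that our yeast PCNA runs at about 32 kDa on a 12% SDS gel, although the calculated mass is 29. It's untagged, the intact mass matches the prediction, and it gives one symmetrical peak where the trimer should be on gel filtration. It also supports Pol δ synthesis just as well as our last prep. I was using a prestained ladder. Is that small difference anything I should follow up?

No, that needs no follow-up. A difference of 3 kDa is within the normal error of SDS gel sizing, especially with a prestained ladder, whose dyes alter migration. PCNA is also acidic and commonly runs a little above its calculated mass.

Your intact mass is the much more accurate measurement, and the gel filtration and Pol δ results show that the protein is properly assembled and active. Label the markers with their stated sizes, mark the band as PCNA, and carry on with the figures. If you like, add "PCNA (29 kDa) migrates at approximately 32 kDa" to the legend.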